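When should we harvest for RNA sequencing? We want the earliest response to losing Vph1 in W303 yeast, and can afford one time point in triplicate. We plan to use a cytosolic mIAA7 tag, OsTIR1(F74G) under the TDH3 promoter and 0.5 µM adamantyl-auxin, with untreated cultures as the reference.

Your timing depends on a component being made at nearly full blast, and past an optimum, more input buys less effect. Implant coatings show this: a thin polymer layer prevents scarring, while a thick one can worsen it, probably through roughness.

Your oversupplied component is the receptor. Leftover Vph1 could mute the response, and early degradation could disturb your reference, both shrinking the differences you seek.

The very strong TDH3 promoter can cause both faults, whereas moderate ADH1 already makes enough receptor. Switch to ADH1 before scheduling. Expect about 90% loss by 30 minutes and over 95% by 60. Confirm that on a blot, checking untreated cells against a receptor-free strain, then harvest at 30 minutes if 90% suffices.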